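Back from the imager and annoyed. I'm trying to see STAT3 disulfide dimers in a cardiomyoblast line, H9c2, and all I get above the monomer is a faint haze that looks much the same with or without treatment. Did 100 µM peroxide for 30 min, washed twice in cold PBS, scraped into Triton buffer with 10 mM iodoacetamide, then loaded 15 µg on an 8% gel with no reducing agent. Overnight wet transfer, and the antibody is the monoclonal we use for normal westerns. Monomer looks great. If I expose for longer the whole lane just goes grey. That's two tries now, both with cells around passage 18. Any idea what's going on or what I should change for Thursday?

My best bet is that you're losing the dimer at harvest. Cells keep reducing disulfides during PBS washes, and iodoacetamide is slow, especially in the cold. On Thursday, tip off the medium and immediately add PBS with 50 to 100 mM fresh NEM for 5 minutes, then lyse with NEM present too.

Next likeliest is that 30 minutes is too late, because STAT3 oxidation can peak within minutes and then reverse. Try 2, 5 and 15 minutes at 100 and 500 µM. Use freshly diluted peroxide in HBSS, since the pyruvate in many DMEM formulations destroys it.

Detection could also be limiting. Load 30 to 40 µg on a 6% or gradient gel, and transfer with 10% methanol and up to 0.05% SDS to help the roughly 180 kDa dimer and larger species across. Longer exposures will only add background.

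To tell these apart, include cells given 0.5 to 1 mM diamide for 10 minutes, and run a DTT-reduced aliquot a few lanes away. If diamide gives bands that vanish with DTT, detection works and you need to adjust the peroxide. If the monomer drops and returns with DTT but nothing appears above it, suspect transfer or a masked epitope, and try an antibody against another region. If nothing shifts, blot for Prx2 dimers to confirm the cells were oxidized.

If only diamide works and you use high-glucose DMEM, compare cells grown (at least overnight) and treated in 1 g/L glucose, with untreated controls for both. High glucose can hide some peroxide-induced disulfides, probably by supplying NADPH for their reduction, even if you treat in buffer. It may not apply to STAT3.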